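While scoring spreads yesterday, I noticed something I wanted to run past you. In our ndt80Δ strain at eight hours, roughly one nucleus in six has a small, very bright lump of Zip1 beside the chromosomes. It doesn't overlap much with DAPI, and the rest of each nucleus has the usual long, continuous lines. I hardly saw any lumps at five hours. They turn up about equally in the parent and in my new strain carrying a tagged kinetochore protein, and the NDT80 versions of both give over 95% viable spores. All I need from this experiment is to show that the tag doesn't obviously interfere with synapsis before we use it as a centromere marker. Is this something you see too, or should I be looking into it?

Those are almost certainly polycomplexes, and you don't need to look into them. They are assemblies of surplus Zip1 and other synaptonemal complex proteins, and they commonly appear as ndt80Δ cells sit in pachytene. One nucleus in six at eight hours, with hardly any at five, is unremarkable.

They would suggest a problem if they were earlier or more frequent in the tagged strain, or came with dotty or broken Zip1 staining. You have continuous lines, matching frequencies and excellent spore viability, so go ahead with the tag.

To document it, I'd use the slides you already have:

- Score about 100 nuclei per strain at each time, blind to genotype, as having dotty, partial or full Zip1 staining. The five-hour sample is the more sensitive comparison, because the arrest lets a slow strain catch up.
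- Record polycomplexes separately, so that a fully synapsed nucleus with a lump still counts as fully synapsed.
- Set the exposure for the lines, and exclude the lumps from any intensity measurements.
- If you imaged the tag, check for about 16 foci in well-spread, fully synapsed nuclei, as expected for paired centromeres.

A representative image of each strain, those counts and your viability figures are enough to say that the tag has no obvious effect on synapsis.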